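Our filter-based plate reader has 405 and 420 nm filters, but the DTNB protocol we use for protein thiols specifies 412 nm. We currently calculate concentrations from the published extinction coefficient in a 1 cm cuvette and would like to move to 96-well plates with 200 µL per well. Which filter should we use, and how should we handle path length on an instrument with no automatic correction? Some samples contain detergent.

Use the 405 nm filter and run a thiol standard curve on each plate, which takes care of both wavelength and path length. The TNB peak is broad, so either filter loses only a few percent of the signal. The 420 nm filter is just as usable, and is preferable if your DTNB blank is high or you work in concentrated guanidine, which shifts the peak to longer wavelengths.

A good starting setup is as follows:

- Use clear, flat-bottomed plates with 0.1 M sodium phosphate, 1 mM EDTA, pH 8.0.
- Mix 20 µL of sample with 180 µL of buffer containing DTNB, to give about 0.2 to 0.5 mM final.
- Prepare fresh cysteine or GSH standards at 0 to 1 mM, giving 0 to 100 µM in the well. The top standard should read about 0.8 above the blank.
- Read after 15 minutes at room temperature, away from bright light, and again 10 minutes later to check for a plateau, since buried thiols react slowly.
- Subtract the reagent blank and, for coloured or cloudy samples, the absorbance of sample without DTNB.

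Detergent changes the meniscus and therefore the path length, and can shift the spectrum slightly. Match its type and concentration in the standards and blanks, with a separate curve for each sample buffer. Reverse pipetting and a brief plate spin help with bubbles. Denaturing detergents such as SDS also expose buried thiols, so those samples may truly read higher. Remove any DTT, mercaptoethanol or TCEP first.

If you prefer to keep using the extinction coefficient, 200 µL gives a path of roughly 0.6 cm, but measure the correction for each buffer. Read the same TNB solution in the plate and in a 1 cm cuvette at 412 nm, then divide the blanked plate reading by the blanked cuvette reading. Multiply 14,150 M⁻¹ cm⁻¹ by that factor to get your plate absorbance per molar thiol, covering both filter and path length.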